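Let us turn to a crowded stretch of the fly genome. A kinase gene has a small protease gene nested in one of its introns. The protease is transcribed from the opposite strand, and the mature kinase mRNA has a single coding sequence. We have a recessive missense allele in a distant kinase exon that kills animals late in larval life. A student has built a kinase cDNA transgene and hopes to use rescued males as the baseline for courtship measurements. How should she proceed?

She should carry out an ordinary single-gene rescue. When two genes share an address, ask whether their proteins come from the same message. If they do, a point mutation assigned to one can reduce the other through RNA stability or translation. Restoring only the named gene may then give survivors that behave poorly, so you would supply both coding sequences intact.

Our protease, however, is read from the opposite strand into its own RNA. The mutant message encodes only the kinase, and the kinase cDNA replaces what has been damaged.

First, she should drive the cDNA with a promoter already shown to rescue this gene, if one exists. An untested promoter needs validation, even if it is the native one.

Second, she should integrate the construct at a known landing site and prepare an empty-vector line at the same site. She should bring these lines and the mutant into a common background, since background influences courtship.

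Third, she should cross the transgene into the mutant and count homozygous survivors against the number expected from the cross. Homozygotes without the transgene should still die.

Fourth, she should examine every adult that emerges and record any defects before setting animals aside. Choosing only the handsome males would make a partial rescue look complete.

Fifth, she should compare zero, one and two transgene copies in wild type, alongside the insertion-site controls. That tells her whether extra kinase causes trouble by itself.

Finally, she should measure courtship in rescued and wild-type males of the same age, reared alike and tested at the same time of day. Survival alone cannot tell her that behavior is normal. If the two groups court alike, she has her baseline, and the kinase cDNA is all she needed.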